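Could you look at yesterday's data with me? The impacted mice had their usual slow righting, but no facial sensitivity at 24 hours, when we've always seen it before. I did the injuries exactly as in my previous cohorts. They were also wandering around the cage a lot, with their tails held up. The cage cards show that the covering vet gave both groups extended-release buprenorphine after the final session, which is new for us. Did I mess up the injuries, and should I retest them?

Your injuries were very probably fine. The usual slow righting suggests a normal impact, and the buprenorphine would explain the missing sensitivity. Raised tails (Straub tail) and restless wandering are classic opioid effects in mice. Yes, retest, but after it wears off.

1. Ask the vet for the product, dose and time given. Extended-release formulations generally act for two to three days, sometimes longer.
2. Keep yesterday's data, but flag them as collected under buprenorphine and don't pool them with earlier cohorts. Dosing the shams too doesn't recover a masked effect.
3. Retest both groups blind about seven days after dosing, once tails and activity are normal, and again at day 14 if your protocol allows. Check that the shams are near their own baselines, since opioids can leave some rebound sensitivity.
4. Interpret a negative retest cautiously. The sensitivity may have resolved naturally, or early analgesia may have altered its development. If the 24-hour result is essential, you'll need another cohort.
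5. Before that cohort, agree on an analgesia plan with the vet and your animal care committee, including rescue criteria, and put it on the cage cards for covering staff. Swapping to meloxicam or carprofen could also affect your readout.

Meanwhile, watch their weights, because buprenorphine can reduce eating.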